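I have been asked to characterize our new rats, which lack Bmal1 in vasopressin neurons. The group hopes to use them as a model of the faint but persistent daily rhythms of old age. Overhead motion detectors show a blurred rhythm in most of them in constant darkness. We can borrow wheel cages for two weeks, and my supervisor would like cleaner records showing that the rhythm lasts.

I shouldn't count on wheels to clean this up. Mice with this deletion usually keep a weak home-cage rhythm, yet most lose their running rhythm after roughly 10–20 days of darkness. Two weeks could end just before the interesting part.

So I need the cages for four weeks of darkness. For each rat, I'll run chi-square periodograms on days 1–7 and 22–28, find any breakdown on the actogram, and report the fraction rhythmic in each window. A single test of the whole month could pass a rat on its opening cycles. Controls must pass in those same short windows, and mutants must still run enough to score.

I'll leave the motion detectors on and keep a parallel group without wheels. If only running loses its rhythm, I'll suspect that output. If both readouts fail only in wheel cages, I'll suspect wheel access. If both groups fail, time in darkness is the likelier explanation.

The mouse evidence is thin, varies between labs, and doesn't establish that wheels cause the loss. My two groups will show whether rats behave similarly.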